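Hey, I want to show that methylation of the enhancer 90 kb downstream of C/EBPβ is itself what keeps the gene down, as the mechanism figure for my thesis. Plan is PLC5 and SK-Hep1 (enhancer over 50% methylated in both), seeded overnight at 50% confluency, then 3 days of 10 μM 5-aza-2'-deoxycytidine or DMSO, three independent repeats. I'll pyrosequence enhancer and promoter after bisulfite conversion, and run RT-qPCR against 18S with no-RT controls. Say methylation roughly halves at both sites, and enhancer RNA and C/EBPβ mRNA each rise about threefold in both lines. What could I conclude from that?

Your qPCR reports how much transcript has accumulated, whatever the cause, and decitabine gives it several possible causes. It depletes DNMT1 and demethylates DNA throughout the genome, so it could reactivate an upstream transcription factor, or repeat elements that trigger interferon signalling. Your own pyrosequencing would also show the promoter losing methylation alongside the enhancer, leaving even the local effect ambiguous.

The drug also traps methyltransferases on DNA. Three days at 10 μM is likely to cause substantial damage and growth arrest, and C/EBPβ responds to stress and inflammatory signals. These routes only need to produce a threefold rise, which is well within their reach.

Now imagine that enhancer methylation does nothing at all. Both sites would still lose methylation, C/EBPβ could still rise, and enhancer RNA could rise too as induced factors bind there. Both lines could agree because they share those responses, while DMSO and no-RT controls would look fine. You could get exactly the same figure.

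You could therefore conclude that decitabine reduces methylation at both sites and increases both transcripts. That is consistent with your model, but it doesn't show that enhancer methylation itself represses the gene. For the mechanism figure, target dCas9-TET1 to the enhancer with two or more independent guides, comparing it with catalytically dead TET1 on the same guides and with a non-targeting guide. Confirm that enhancer methylation falls while promoter methylation stays put, then measure both RNAs. A rise only with active, enhancer-targeted TET1 would support your claim directly, and targeted methylation with dCas9-DNMT3A in a line where the enhancer is active would strengthen it. Keep the drug experiment as supporting evidence.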